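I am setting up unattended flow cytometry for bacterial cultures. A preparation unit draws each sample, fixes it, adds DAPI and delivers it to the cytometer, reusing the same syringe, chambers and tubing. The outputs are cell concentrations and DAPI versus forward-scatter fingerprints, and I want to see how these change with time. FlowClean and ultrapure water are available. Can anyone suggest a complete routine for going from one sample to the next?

Dilute the FlowClean to 1% in ultrapure water before connecting it. Running it as supplied seems thorough, but neat cleaner clears cells little better than water. Worse, with two rinses, both neat and 10% solutions can change fingerprints in ways you might read as biology. The likely cause is droplets of protease and detergent acting on the next sample during incubation. Water alone probably leaves adherent cells behind.

1. Combine one part cleaner with 99 parts ultrapure water, such as 10 mL and 990 mL.
2. Following every measurement, send this through everything the sample touches: ports, syringe, chambers, tubing and the line to the cytometer.
3. Flush the same route twice with ultrapure water.
4. Start early, because counts may take three to four hours to settle. Judge stability with a pre-fixed reference, as live cells drift in buffer. Even fixed clumps can separate with long stirring, raising counts and lowering forward scatter.
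5. Process about ten alternating pairs of working-density culture and ultrapure water through the entire staining program. Do each species separately if possible, since some benefit much less from the wash.
6. Calculate carryover (%) = 100 × blank cell concentration / preceding sample cell concentration. Around 1–4% is normal, and 0.1% is an unrealistic target.
7. Compare fingerprints against water-only washing and manual preparation. Blanks alone cannot reveal distortion.
8. Settle on the weakest solution that gets carryover near its minimum while patterns stay within replicate variation.

When reading your series, be wary of any population at only a few percent of its concentration one sample earlier.

Treat 1% as a starting point. The evidence is narrow, and it does not settle whether weaker solutions or extra rinses would do better. Repeat the checks for another cleaner, another stain or sticky reactor material, and continue the cytometer's usual maintenance cleaning.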